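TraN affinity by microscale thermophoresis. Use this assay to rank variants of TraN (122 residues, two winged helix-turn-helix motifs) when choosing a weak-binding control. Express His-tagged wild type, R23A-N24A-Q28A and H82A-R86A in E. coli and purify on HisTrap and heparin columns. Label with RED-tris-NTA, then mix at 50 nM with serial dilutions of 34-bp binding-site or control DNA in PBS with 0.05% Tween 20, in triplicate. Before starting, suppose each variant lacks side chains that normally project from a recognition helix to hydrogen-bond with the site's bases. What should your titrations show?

Thermophoresis follows the fluorescence of a labelled molecule as an infrared laser creates a small temperature gradient. RED-tris-NTA attaches the dye to the His tag, and DNA binding changes the protein's response to heating. Plotting normalised fluorescence against DNA concentration therefore gives a binding curve from which Kd can be fitted. In a winged helix-turn-helix protein, side chains on the recognition helix read bases in the major groove, while backbone contacts supply weaker, largely sequence-independent affinity. Replacing the base-reading residues with alanine removes their hydrogen bonds and, for arginine, a positive charge. Losing only about 1.4 kcal/mol of binding energy raises Kd tenfold.

Could two or three substitutions instead weaken binding by unfolding the protein? That would be likely if they disrupted the hydrophobic core, but these are polar side chains pointing outwards towards the DNA, and alanine is well tolerated in helices. Recovering soluble protein through a heparin column also selects against grossly misfolded material. Lost contacts are much the likelier explanation, and folding is no reason to distrust the ranking.

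Wild type with binding-site DNA should therefore give the transition at the lowest DNA concentration and reach a clear plateau. Fit it with the quadratic binding equation, since 50 nM protein depletes free DNA when binding is tight. Both variants should give curves shifted to higher DNA concentrations, plausibly by roughly tenfold or more, although each retains one intact motif and may keep some preference for the site. Control DNA should bind weakly or undetectably to all three proteins, with much smaller differences between them.

The sequences alone do not tell you which variant will be weaker. Rank them from the triplicate fits, reporting a lower limit for Kd wherever a curve fails to saturate, and choose the variant with the highest Kd for binding-site DNA as your weak-binding control.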